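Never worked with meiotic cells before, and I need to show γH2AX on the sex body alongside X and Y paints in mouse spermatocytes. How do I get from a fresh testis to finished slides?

Make surface spreads by the drying down method, immunostain, then paint. Allow three days, and use a young adult male.

1. Remove the tunica in PBS and put the tubules in hypotonic buffer (30 mM Tris pH 8.2, 50 mM sucrose, 17 mM sodium citrate, 5 mM EDTA, 0.5 mM DTT) for 30 to 60 minutes.
2. Mince a few tubules in 40 µl of 100 mM sucrose and pipette into a cloudy suspension.
3. Spread 20 µl over a slide wet with 1% PFA, pH 9.2, containing 0.15% Triton.
4. Leave in a humid box for two hours, dry, rinse in 0.4% Photo-Flo and dry again. Freeze spares at −80°C.
5. Block in 3% BSA and incubate overnight at 4°C with mouse anti-γH2AX (about 1:1,000) and rabbit anti-SYCP3 (about 1:200), which lets you stage the cells. Add secondaries for an hour.
6. Postfix in 4% PFA for 10 minutes, dehydrate through ethanol and dry.
7. Codenature with mouse X and Y paints at about 75°C for five minutes, hybridise at 37°C for 24 to 48 hours, wash as the supplier directs and mount with DAPI.

Look for pachytene nuclei with one bright γH2AX domain containing both paints, which will look like clouds. On your first run, photograph cells and record coordinates before FISH, in case the staining fades. If channels are short, use one colour for SYCP3 and γH2AX, since their shapes differ.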